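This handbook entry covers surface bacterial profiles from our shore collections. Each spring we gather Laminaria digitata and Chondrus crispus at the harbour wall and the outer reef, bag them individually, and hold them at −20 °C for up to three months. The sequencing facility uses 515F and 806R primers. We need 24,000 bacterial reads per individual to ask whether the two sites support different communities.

Release the biofilm in a detergent–enzyme bath, remove host debris, and extract only the pelleted cells. Avoid swabs and homogenizers, which spill chloroplast DNA that these primers copy.

1. Trim holdfasts and growing regions from thawed algae, and divide 1.5–5 g into pieces of matching size so that samples are comparable.
2. Immerse them in 1% BFR Peroxyvir in sterile phosphate-buffered saline, because buffer by itself frees few cells. Validate replacement cleaners, as DNA from lysed cells cannot be spun down.
3. Leave them on a shaker for two hours (180 rpm, 25 °C) to detach the film without scraping.
4. Spin for 15 minutes at 300 × g and save the supernatant. Host fragments sink while most bacteria stay suspended.
5. Spin that supernatant for 10 minutes at 10,000 × g and 4 °C to recover the bacteria.
6. Begin with QIAamp Fast DNA Stool for Laminaria pellets and GeneJET Genomic for Chondrus. Bead kits tend to raise chloroplast reads and reduce diversity. Never reject a kelp extract for low concentration alone, since freedom from inhibitors matters more.
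7. Run PCR on neat, 1:10 and 1:100 template. Success only after dilution signals inhibition and calls for more purification.
8. Submit reagent blanks, because weak extracts are easily dominated by contaminants.
9. Pilot each host in triplicate. Where autofluorescence permits, view SYTO9-stained surfaces before and after the bath to confirm removal. Rank options by bacterial reads, the share of taxa common to all replicates, and chloroplast fraction, f.
10. Request 24,000/(1 − f) reads to cover losses. Allow roughly a tenth for kelp and up to about two fifths for reds until you have measured f.

These choices rest on few hosts and on limited places and seasons. Recovery method alters apparent abundances, and accuracy is unverified, so treat both sites identically. The extracts are not ready for long reads.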